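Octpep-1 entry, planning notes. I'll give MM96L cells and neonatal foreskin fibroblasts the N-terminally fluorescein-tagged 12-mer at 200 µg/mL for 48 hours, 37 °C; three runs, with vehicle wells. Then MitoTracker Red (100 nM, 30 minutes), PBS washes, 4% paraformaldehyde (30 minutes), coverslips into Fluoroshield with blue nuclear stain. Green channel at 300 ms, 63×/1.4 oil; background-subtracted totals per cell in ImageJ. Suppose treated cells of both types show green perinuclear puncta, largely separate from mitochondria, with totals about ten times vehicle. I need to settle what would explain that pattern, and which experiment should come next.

Green perinuclear puncta can appear in fixed cells without any label, because lysosomal lipofuscin fluoresces and aldehyde fixation adds background. However, the vehicle cells share the fixation, mountant and 300 ms exposure, which puts autofluorescence at about a tenth of the treated signal. The peptide would have to raise it tenfold in both cell types, which is implausible beside the obvious source, roughly 100 µM of fluorescein-tagged material. The signal reflects uptake.

The best explanation is endocytosis, with label accumulating over 48 hours in late endosomes and lysosomes, which cluster around the nucleus. Free cytosolic peptide would look diffuse, and mitochondrial targeting would follow MitoTracker. Since fibroblasts show the same pattern, entry is not specific to melanoma cells.

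Next I'll test colocalisation in both cell types, using LysoTracker Red in live cells or LAMP1 staining after fixation, with EEA1 to mark early endosomes. I expect most puncta to coincide with the lysosomal markers and few with EEA1.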